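What else could be producing your signal? On plates used to count mycobacteria in tap water, it may be other bacteria that outlast the disinfectant pretreatment. Where these abound, they inflate the count and misrank sampling sites, so representative colonies must be identified.

In an apple polyphenol extract, it may be a protein that survives extraction and inhibits the test enzyme itself. Assaying separated fractions reveals its activity. Both assays respond to more than their labels suggest, and so overstate the named component.

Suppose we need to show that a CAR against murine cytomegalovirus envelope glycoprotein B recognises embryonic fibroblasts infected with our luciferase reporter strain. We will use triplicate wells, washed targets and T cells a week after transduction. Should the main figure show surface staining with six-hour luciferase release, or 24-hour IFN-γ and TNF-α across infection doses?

Cytokines are the equivalent of the unsorted colonies or crude extract. Virions released after washing can activate this CAR directly and increase with dose, so rising cytokines could suggest cell recognition where there is little. Choose staining and lysis, which examine the intended target as colony identification does, and test virions separately, like the apple protein. Unlike colonies, however, cytokine cannot be apportioned by a simple fraction, because the stimuli may not be additive.

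1. Incubate 50,000 T cells without targets for 24 hours, with purified virions at zero and 0.5–8 infectious units per cell. Include irrelevant-CAR, non-transduced and anti-CD3/CD28 controls.
2. Stain unpermeabilised fibroblasts to select the coculture day.
3. After six hours of coculture, divide supernatant luciferase by that from infected wells lacking T cells.
4. Claim cell recognition if surface antigen is present and this ratio exceeds the non-transduced control. Describe cytokines as responses to cells, virions or both.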